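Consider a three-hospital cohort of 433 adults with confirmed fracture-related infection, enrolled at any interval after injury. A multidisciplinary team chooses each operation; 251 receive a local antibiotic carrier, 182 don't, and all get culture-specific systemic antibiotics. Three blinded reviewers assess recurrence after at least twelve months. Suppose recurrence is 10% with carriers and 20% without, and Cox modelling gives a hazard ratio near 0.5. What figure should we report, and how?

Let's put the counts on the board first. We have about 25 recurrences among 251 carrier patients and 36 among 182 others. Those 61 events give a standard error of about 0.26 for the log hazard ratio, so our rough 95% interval is 0.3 to 0.85.

Now, could pooling early and late infections manufacture that? Timing would have to predict recurrence strongly and also differ sharply between groups. Suppose one timing category doubles recurrence and makes up 60% of untreated patients but only 30% of carrier patients. We get a spurious ratio of 1.3 over 1.6, or about 0.8, well short of 0.5. With appropriate surgery and targeted antibiotics, we wouldn't expect timing alone to be even that influential. Carriers also tend to go into chronic cases with bone defects, which would, if anything, hide benefit. We can adjust for time since injury and keep the cohort together.

Next, we have the team's wider choice of operation. Carriers may accompany more thorough excision, implant removal, better soft tissue cover or one particular hospital. To explain everything, a single unmeasured factor would need risk ratios of roughly 3.4 with both treatment and recurrence. That is a lot, although several smaller differences could explain part of the association, and blinded review doesn't remove them. We should account for hospital, procedure, soft tissue status and host health, preferably through propensity weighting given so few events.

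So we report the hazard ratio of about 0.5 with its fitted confidence interval, stating whether it is adjusted and leading with the adjusted estimate. Alongside it we give the crude recurrences of 10% and 20%, a difference of ten percentage points (roughly 3 to 17). We write that local antibiotic carriers were associated with about half the hazard of recurrence, while noting that treatment was not randomised and residual confounding remains possible.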